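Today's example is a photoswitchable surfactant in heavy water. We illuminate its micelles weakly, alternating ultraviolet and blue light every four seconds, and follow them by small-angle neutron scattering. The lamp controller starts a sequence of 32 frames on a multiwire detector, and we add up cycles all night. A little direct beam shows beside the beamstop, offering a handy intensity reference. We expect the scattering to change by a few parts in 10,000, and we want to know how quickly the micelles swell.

You will be tempted to divide by that bright spot, remove the average, and call whatever moves swelling. But the detector can move too. Its pixels may gain and lose sensitivity in step with the frames, by as much as your signal, with the timing shifted from row to row. Counting all night only makes that pattern clearer.

In the spot, it looks like changing transmission, so dividing by the spot writes it into every Q. It also travels along the illuminated wires into your low-Q data, where it can cancel real swelling.

So block the leak as well as you can, and leave the spot out of your normalization. Then run heavy water with the same lamps, trigger, frames, geometry and beamstop, to comparable precision. Put both runs on one scale. From each, remove its own cycle average: Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, where k labels the frame. Fit your kinetics to Z(micelles) − Z(water).

This assumes that the detector repeats itself between runs. The evidence comes from one instrument, so let the water tell you how large the effect is on yours.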